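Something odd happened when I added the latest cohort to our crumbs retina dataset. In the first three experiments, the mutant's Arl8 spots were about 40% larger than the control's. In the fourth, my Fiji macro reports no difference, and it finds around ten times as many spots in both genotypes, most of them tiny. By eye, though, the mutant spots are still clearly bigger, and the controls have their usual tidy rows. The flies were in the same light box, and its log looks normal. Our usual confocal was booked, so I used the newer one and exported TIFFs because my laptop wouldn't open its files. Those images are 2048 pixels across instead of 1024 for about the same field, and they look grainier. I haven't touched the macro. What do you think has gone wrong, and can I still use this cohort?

Your macro is most likely counting noise as spots, and the cohort is probably fine. Your pixels are now half as wide, so any minimum area set in pixels admits objects a quarter of the previous size, and any blur or background radius covers half the distance. Combined with grainier images, that produces a flood of specks in both genotypes, which swamps the real difference and may also fragment the large spots.

First, check Image > Properties against the acquisition metadata, because TIFF export can lose the calibration, making even a cutoff in square microns behave as pixels. Check the bit depth too, since a change would throw off a fixed threshold. If the export made RGB images or rescaled each one, reopen the originals with an updated Bio-Formats, or export unscaled OME-TIFFs at the microscope.

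For a quick test, take copies of three images per genotype, bin them 2 by 2 with averaging (Image > Transform > Bin), confirm that the pixel size roughly matches the old data, and rerun the macro. Overlay the outlines on the images. If the counts return to normal and the outlines follow real spots, process the whole cohort that way.

If specks remain, the new detector probably needs a different threshold. Try a Gaussian blur with a sigma of about one binned pixel, keep your original minimum area in square microns, and set the threshold using controls only. Then lock the settings and run both genotypes blind, so that you aren't tuning towards the expected 40%. Failing that, outline spots by hand in blinded, consistently placed regions, or reimage the slides on your usual confocal. Keep them cold and dark meanwhile.

When you combine the cohorts, use one value per fly, normalise to each experiment's own controls and include experiment as a blocking factor, because absolute sizes can differ between microscopes. Mention the second instrument and its processing in the methods.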